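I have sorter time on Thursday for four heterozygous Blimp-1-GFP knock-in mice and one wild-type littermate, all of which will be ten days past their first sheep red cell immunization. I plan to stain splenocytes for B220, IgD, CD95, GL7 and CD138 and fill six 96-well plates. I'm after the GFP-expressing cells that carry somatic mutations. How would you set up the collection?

Let GFP intensity decide what happens to cells with little GL7. Germinal center cells appear to turn GL7 down as they turn Blimp-1 up, so the customary GL7-positive gate favors early stages and misses a mutated population. Taking every GFP-positive cell would bring in unmutated ones.

1. Select B220-positive, IgD-low, CD95-positive cells, leaving GL7 open.
2. Plot GL7 against GFP. Place the detection threshold using your littermate's germinal center cells. Divide the positive range, about 1.5 to 2 logs, into dim and bright, with CD138 falling mainly on the bright side.
3. Collect three fractions: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright.
4. Leave out GL7-negative dim cells and the B220-intermediate, CD138-positive plasma cell cluster, both mostly germline at this stage. CD138 alone is no reason to exclude a cell.
5. Index-sort straight into PCR plates, since bright cells grow poorly on feeders.

Reserve some wells for the two rejected fractions, follicular B cells and GFP-negative germinal center cells. The GL7-negative dim assignment is only lightly tested, and those sequences will show whether it holds in your mice.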